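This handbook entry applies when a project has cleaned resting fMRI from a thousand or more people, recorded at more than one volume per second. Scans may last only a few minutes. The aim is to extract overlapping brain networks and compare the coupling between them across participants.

1. Run stochastic PROFUMO at 25 modes for reference only, because coarse modes pool distinct signals and probably generate false edges.
2. Run it again at 100 and 150, because these fits add overlapping subcomponents while leaving broad networks intact.
3. Tally the non-empty, artefact-free modes for the group and each subject. Classic PROFUMO can lose all except about 40, and replacing it is not always sufficient.
4. Compare partial correlations across fits. Expect greater sparsity and much closer agreement between people with more modes, although agreement alone does not establish accuracy.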